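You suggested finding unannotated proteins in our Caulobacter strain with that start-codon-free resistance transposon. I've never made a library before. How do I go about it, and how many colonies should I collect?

Plan on at least 500,000 independent insertions, and collect 50,000 to 100,000 colonies after reporter selection, though many will be siblings. At most one insertion in six has the right orientation and frame, and weak expression lowers the yield further. In a 4 Mb genome, 500,000 random insertions give about three in-frame hits per 50 codons before selection. In-frame fusions can also fail, sometimes leaving survivors mainly at gene ends, so budget for three to four times more insertions and colonies, especially if very small proteins are your priority. This loss varies between screens, so let a pilot set the final size.

I would deliver the transposon on a suicide plasmid by conjugation, using a diaminopimelic acid (DAP) auxotroph such as E. coli WM3064. Choose a construct with a second, constitutive marker so you can collect insertions before selecting for fusions. Avoid ampicillin, since Caulobacter is naturally resistant. Electroporating transposomes is a good alternative if mating works poorly, but costs more to scale.

For the pilot, wash about 1 ml of recipient and 0.1 to 0.2 ml of donor culture, mix, and spot on PYE with 0.3 mM DAP. Mate at 30 °C for four to six hours, then plate dilutions on selective PYE without DAP, alongside donor-only and recipient-only controls. Count after two to three days. Take this pool through the steps below, check what fraction of in-frame sites survives along known genes, then scale up across several independent matings.

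Scrape and mix the colonies, then freeze aliquots in 10% DMSO at minus 80 °C. Plate at least ten cells per original insertion on the reporter antibiotic, using the lowest concentration that cleanly stops the parent at that density, plus one two to four times higher. For kanamycin, test about 5 to 25 µg/ml. Use large plates with a few thousand separate colonies each, and map about 20 survivors first to check that most are in frame. Run the selection twice independently.

Finally, sequence the junctions from both unselected and selected pools, at around 10 million reads each. Look for unannotated ORFs with in-frame sites found in both selections, ideally several, without requiring hits throughout. Confirm the best by chromosomal tagging and western blotting.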